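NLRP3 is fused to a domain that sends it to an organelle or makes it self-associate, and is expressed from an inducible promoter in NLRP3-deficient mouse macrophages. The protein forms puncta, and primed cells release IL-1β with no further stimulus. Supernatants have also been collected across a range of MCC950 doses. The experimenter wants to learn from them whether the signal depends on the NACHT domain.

Secretion reflects how much NLRP3 reaches its active state. MCC950 lowers that amount by holding NACHT closed, so inhibition requires both an intact site and an accessible closed conformation. A scaffold that clusters NLRP3 into activity probably loosens that conformation. It acts on each new molecule, so dosing before expression does not help.

A flat curve therefore has two possible sources: a working but loosened NACHT, or a tag that simply gathers pyrin domains. Only the first should be vulnerable to other attacks on NACHT, which gives the test.

1. Titrate CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM) beside MCC950, starting 30 minutes before LPS and inducer.
2. After about 11 hours, calculate 100 × treated/vehicle for each construct.
3. Keep only doses that spare a trimerized pyrin domain, which lacks NACHT.
4. Verify MCC950 on R258W and nigericin-stimulated wild type.
5. Disable the fusion's ATP binding with a Walker A mutation.

Suppression by the other drugs plus a need for ATP binding indicates NACHT signaling. If neither holds, suspect bypass. The loosening itself is inferred from pharmacology on a few mouse-cell constructs.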